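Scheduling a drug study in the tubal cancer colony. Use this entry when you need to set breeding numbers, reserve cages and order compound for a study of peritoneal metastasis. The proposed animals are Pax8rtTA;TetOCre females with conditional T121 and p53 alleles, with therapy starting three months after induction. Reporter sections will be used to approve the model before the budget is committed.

Reporter sections speak only for the organs that were cut. This driver can leave untreated oviduct unlabeled while recombining in the same mouse's thymic epithelium.

1. Request thymus and oviduct from induced and never-induced reporters, with an epithelial co-stain and Cre-negative reporter littermates for background. Approval must cover organs the mutation could injure.

2. Require labeling in induced oviduct. Without it, troubleshoot and repeat, because induction is unconfirmed.

3. Follow thymic labeling with a pilot of the tumor genotype, with and without doxycycline. Compare breathing and thymus weight with Cre-negative littermates through the planned or humane endpoint, since both arms could suffer. Even with unlabeled thymi, inspect the first mutants, as alleles recombine unequally.

4. Do not breed extra mice to cover losses. Thymic overgrowth, probably driven by leaky T121 activation, kills nearly all within about two months, before therapy would begin.

5. Budget for oviduct organoids recombined in culture and grafted into the ovarian fat pad. They can spread peritoneally in nude hosts. If the drug does not depend on T cells, schedule the study around those grafts.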